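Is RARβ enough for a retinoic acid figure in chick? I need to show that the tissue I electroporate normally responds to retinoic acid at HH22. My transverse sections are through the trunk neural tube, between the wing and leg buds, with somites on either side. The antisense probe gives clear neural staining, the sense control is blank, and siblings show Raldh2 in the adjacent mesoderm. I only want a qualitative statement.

Yes, go ahead with RARβ. The time to worry is when a tissue makes retinoic acid yet barely stains for the reporter, and someone calls it inactive because the probe worked elsewhere. That happens in the late chick tailbud. RARβ is weak there despite active signalling, so one probes for Crabp2, which has DR1/DR2 response elements instead of DR5, and confirms that its tailbud staining falls when signalling is blocked.

Your sections are through neural tube flanked by somites, which is exactly where RARβ is an established, useful readout. You have a positive signal in the very tissue you are describing, and it agrees with the neighbouring source. There is no reason to make another probe.

Show a representative RARβ section beside the sense control and a Raldh2 section from the same axial level, and give the stage and level in the legend. Say that RARβ expression indicates retinoic acid signalling in the trunk neural tube. Keep the claim qualitative, as you intend, because stain intensity does not measure retinoic acid concentration.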